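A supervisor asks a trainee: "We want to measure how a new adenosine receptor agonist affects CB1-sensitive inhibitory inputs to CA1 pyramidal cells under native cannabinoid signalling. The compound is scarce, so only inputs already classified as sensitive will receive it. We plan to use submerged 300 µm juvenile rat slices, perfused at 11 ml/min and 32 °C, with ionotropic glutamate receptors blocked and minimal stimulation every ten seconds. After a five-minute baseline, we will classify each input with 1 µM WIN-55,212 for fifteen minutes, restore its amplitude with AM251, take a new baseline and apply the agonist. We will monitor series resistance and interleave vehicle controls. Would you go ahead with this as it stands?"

The requirement is that each input still has native cannabinoid signalling when the adenosine agonist arrives, so each step should be judged by the state in which it leaves the synapse.

The recording conditions are reasonable. Fast perfusion at 32 °C supports oxygenation of a submerged 300 µm slice, glutamate receptor blockade isolates monosynaptic inhibition, and stimulation every ten seconds should cause little cumulative depression. Five minutes provides only thirty trials, but that can reveal a large suppression. Series resistance monitoring and interleaved vehicle controls address recording drift.

The difficulty lies in classification. WIN-55,212 is lipophilic and washes out of slices poorly, and AM251 restores the response by blocking CB1 receptors, not by returning them to their original state. AM251 is itself lipophilic and effectively persistent over a recording, however fast the bath flows. As an inverse agonist, it also suppresses constitutive receptor activity along with the action of endogenous cannabinoids. A recovered amplitude therefore marks a synapse whose CB1 signalling has been disabled.

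This could directly alter the result. CB1 and adenosine A1 receptors both act through Gi/o proteins, so removing cannabinoid tone can change release probability and the scope for further inhibition. Any effect of the new compound mediated by endocannabinoid release would be missed altogether. Vehicle controls cannot rescue this, because they carry the same blockade. Classifying afterwards would avoid the problem, but would spend scarce compound on insensitive inputs.

A reversible alternative is depolarization-induced suppression of inhibition. Stepping the pyramidal cell to about 0 mV for a few seconds releases endocannabinoids and suppresses CB1-sensitive inputs, which typically recover within a minute or so.

The protocol should not go ahead as written, because it would measure the agonist under CB1 blockade. Inputs should instead be classified by several such depolarizations, using a pipette solution with low calcium buffering, and allowed to return to baseline before the agonist is applied.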